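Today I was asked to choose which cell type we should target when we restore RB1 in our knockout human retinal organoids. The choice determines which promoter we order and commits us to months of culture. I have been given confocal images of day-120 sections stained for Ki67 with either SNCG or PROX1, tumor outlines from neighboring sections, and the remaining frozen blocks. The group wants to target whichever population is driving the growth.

The natural first move is to target whichever marker overlaps Ki67 most. But dividing cone precursors can display both markers, so I could end up targeting neurons whose share is shrinking. Neither neighboring outlines nor extra neuronal markers would settle that.

I'll cut fresh sections and combine DAPI, Ki67 and CRX with each lineage marker, checking that CRX labels tumor and spares control neurons. Through z-stacks, I'll score Ki67 separately in CRX-negative candidates and double-positive cells. Since this separation is unbenchmarked, I want single-cell profiles to agree before I order anything.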